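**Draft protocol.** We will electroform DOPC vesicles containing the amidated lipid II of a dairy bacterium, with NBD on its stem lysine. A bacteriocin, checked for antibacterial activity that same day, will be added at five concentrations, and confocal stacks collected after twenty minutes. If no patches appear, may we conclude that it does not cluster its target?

**Comments.** Inactive peptide would be most readers' first objection, but the same-day assay answers it.

The weaker link is that the target is only ever tested with a reporter attached. Such additions take up room and can blunt a response while leaving the baseline normal. In mouse brain slices, the daily rhythm responds less to the clock protein CRY1 when its partner carries luciferase, possibly because of the fusion, although other differences between mouse lines could contribute.

Here the dye occupies a stem that the bacteriocin may need, so real clustering could be dismissed. This pairing is untested, but lysine labelling conceals clustering by a stem-binding fungal defensin, probably by impeding binding or assembly. A blank result would leave the question open.

1. Unless membrane data exclude stem involvement, move NBD to the omega end of the undecaprenyl tail. Lysine mobility alone is insufficient evidence.
2. Image about 0.4 mol% of this probe, with untreated vesicles alongside.
3. Test assembly by atomic force microscopy, using 1 mol% unlabelled amidated lipid II and control bilayers without it.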